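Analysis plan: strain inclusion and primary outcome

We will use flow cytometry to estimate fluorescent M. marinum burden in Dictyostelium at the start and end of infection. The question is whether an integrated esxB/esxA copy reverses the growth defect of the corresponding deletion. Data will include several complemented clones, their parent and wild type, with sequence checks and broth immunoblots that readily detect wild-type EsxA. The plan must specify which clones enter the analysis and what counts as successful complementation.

We will include every clone with the correct genotype, an intact insert and normal broth growth, regardless of its EsxA band. Such clones can attain approximately wild-type growth in Dictyostelium while testing negative on broth blots. Filtering on the band could therefore exclude successful complements. Because the frequency of this outcome is unknown, no clone will be presumed to rescue or to fail.

Each independent experiment will contain the clones, the deletion parent and wild type, with starting burdens checked for similarity. Extracellular bacteria will be washed off and suppressed, and events will be gated on amoebae. Burden will be the mean background-corrected fluorescence per amoeba multiplied by the number of amoebae in the well. The primary outcome will be final burden divided by starting burden.

Immunoblot findings will be tabulated separately and will not alter growth classifications. We will draw no conclusion about secretion or membrane damage from these growth data.

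A clone will be classed as complemented for growth in this host when its fold increase reproducibly exceeds the parent's and approaches that of wild type.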